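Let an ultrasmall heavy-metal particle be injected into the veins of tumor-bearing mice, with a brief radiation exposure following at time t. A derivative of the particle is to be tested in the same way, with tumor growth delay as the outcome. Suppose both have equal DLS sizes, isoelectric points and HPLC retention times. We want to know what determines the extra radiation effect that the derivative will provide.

To a first approximation, the effective dose in a tissue is D × [1 + kC(t)], where D is the dose without particles, C(t) is the local metal concentration and k depends on the metal, beam and microscopic distribution. This applies to tumor and to every other tissue in the field. Choosing t therefore requires the concentration curves.

Those curves arise from delivery, retention and clearance in the animal, which none of the three bench tests measures. A metal-exchanged polysiloxane particle can equal its parent on all three yet circulate longer in mice and remain in tumor for a day instead of hours. The parent's t consequently cannot be assumed to carry over.

To obtain C(t), give both formulations at one mass dose and sample blood, tumor and organs at 1, 4 and 24 hours and 7 days, with three mice per formulation per time and uninjected controls. Digest weighed samples and divide their ICP-MS metal content by their mass.

For a short-lived tumor curve, set t at its peak, initially 30 minutes. For a sustained one, make the workable choice of a time when blood has cleared and tumor remains high, initially 24 hours.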